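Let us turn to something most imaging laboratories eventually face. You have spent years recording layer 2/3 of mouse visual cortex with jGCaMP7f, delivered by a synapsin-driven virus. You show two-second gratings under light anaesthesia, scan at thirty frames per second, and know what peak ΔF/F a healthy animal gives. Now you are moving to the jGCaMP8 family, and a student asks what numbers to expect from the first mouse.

The answer depends heavily on the variant. Take your old benchmark and multiply by about 0.4 for jGCaMP8f, 0.85 for jGCaMP8m or 1.9 for jGCaMP8s. If you used to see 80%, then with jGCaMP8f you should expect a little over 30%.

That may surprise you, because all three give larger single-spike responses than jGCaMP7f. Remember, though, that you look at each cell only once every 33 milliseconds. A fast signal can crest and start falling between looks. Gratings also drive trains of spikes, and a faster, more linear indicator probably builds up less. We cannot say how much each cause contributes, so a faster scanner may not restore the amplitude.

If you assume that two fast indicators must score alike, you will diagnose deficits in healthy mice. Transfer your expectations using measurements at the same stimulus and frame rate, with the same analysis. Identify responsive cells statistically and abandon the old amplitude floor. Finally, because the evidence for these factors is slim, establish normal limits in your own healthy animals expressing the new indicator.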